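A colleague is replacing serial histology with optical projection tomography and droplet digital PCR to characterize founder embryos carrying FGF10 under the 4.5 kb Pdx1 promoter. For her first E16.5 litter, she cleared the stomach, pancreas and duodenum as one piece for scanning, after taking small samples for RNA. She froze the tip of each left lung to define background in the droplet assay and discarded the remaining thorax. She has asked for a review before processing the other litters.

Keep the entire lung from every founder, analyze each lobe as an expected expression site, and define background with nontransgenic littermates. About half of founders with this construct can be expected to have malformed lungs. The lung bud briefly makes a little PDX1, and FGF10 apparently holds those cells in their early state, so production continues. New instruments do not change this. An expressing lung tip would inflate the background, while a blank tip would say nothing about the other four lobes.

1. List organs related to the pancreas by origin, and use receptor expression and knockout phenotypes to identify those that respond to FGF10. Lung qualifies on both counts.
2. Stain their wild-type buds for PDX1 with exposures suited to weak signal. Use E12.5 for lung, since staining is undetectable by E14.5.
3. Continue collecting before birth, because affected animals can die perinatally. Inspect and retain all candidate organs.
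4. Give every lobe its own identifier, RNA sample and scan. A single lobe may carry the whole abnormality. Look for increased volume and wide gaps between terminal branches.
5. Use transgene-specific primers with controls lacking reverse transcriptase. Reserve tissue before clearing for in situ hybridization at several levels, as an RNA sample may miss a small producing cluster.
6. Process littermate negatives identically. Transgenic lobes of normal shape make useful comparisons, but may have encountered FGF10 earlier.
7. Count affected independent founders, since recurrence points to the construct. The probability of encountering at least one among n is 1 − (1 − p)^n, about 94% for four when p is one half.
8. Co-stain for FGF10 and PDX1. Abnormally persistent PDX1 supports survival of the early population.

The frequency rests on limited evidence and describes visible malformation, so the proportion positive by droplet PCR may differ. Missing repressor elements could also contribute to the expression. None of this establishes that other organs are negative, or that an inert reporter would affect the lung.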